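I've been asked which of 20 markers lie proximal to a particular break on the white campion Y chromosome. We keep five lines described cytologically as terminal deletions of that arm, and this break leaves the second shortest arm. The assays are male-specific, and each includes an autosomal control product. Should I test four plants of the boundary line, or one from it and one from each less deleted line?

Most people would fear failed reactions posing as deletions, but the autosomal product covers that.

The weak point is having one lineage define what is missing, since its private history can masquerade as a fact about the species. Neurospora geneticists meet this with a standard wild strain that scarcely mutates its duplicated DNA, probably owing to a damaged gene, and so lowers estimates of the normal rate.

If my boundary chromosome has kept a sliver of its tip, all four plants will share it, and I'll call distal markers proximal. That happens in wheat line 4AL-13. In campion I can only suspect it.

I'll take the second option and accept a marker as proximal only when all four lines have it. A sliver should show up as markers present in the boundary line but missing from longer chromosomes. I'll repeat any lone discrepancy, then let the combined patterns settle each line's content and the order of breaks, even against the cytology.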